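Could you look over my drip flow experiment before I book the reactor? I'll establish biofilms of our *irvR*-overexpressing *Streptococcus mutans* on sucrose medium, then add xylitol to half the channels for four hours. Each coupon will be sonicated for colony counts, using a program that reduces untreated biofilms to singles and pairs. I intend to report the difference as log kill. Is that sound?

Not yet. Xylitol can make these biofilms resist sonication within four hours, including under drip flow. Each surviving aggregate plates as one colony, so you could report killing where there was none.

First, sonicate about three coupons per group and examine the suspensions and coupon surfaces microscopically. Keep your program if clumps and residue are similarly scarce. Otherwise, try adding cycles gradually, imaging and plating both groups as you go, since extra cycles may injure cells. Give every coupon the shortest program that disperses the toughest group without reducing viability. If none does, use intact-biofilm imaging instead.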